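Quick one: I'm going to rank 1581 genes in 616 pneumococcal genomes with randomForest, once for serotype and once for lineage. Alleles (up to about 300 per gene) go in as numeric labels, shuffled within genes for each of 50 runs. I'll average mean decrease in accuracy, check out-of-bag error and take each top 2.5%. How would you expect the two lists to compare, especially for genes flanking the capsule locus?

My first thought is that allele numbers have no real order, yet the trees will split them at thresholds. Any one numbering could flatter a gene by placing alleles of the same serotype together. But the labels are reshuffled for every run, so those accidents don't recur systematically, and averaging 50 runs cuts that noise roughly sevenfold. Deep trees can also isolate informative alleles through successive splits. Genes with different allele counts won't be treated identically, but out-of-bag permutation importance gives little reward for chance fits. I'd expect some swapping near the cutoff, with the broad pattern intact.

Next I wonder whether the lists could collapse into one, because serotype and lineage are strongly associated in pneumococci. That will give many lineage markers some serotype importance. However, capsule switching puts the same serotype in different backgrounds and different serotypes in one background, and the recombined segments often carry neighbouring genes. Those neighbours therefore predict serotype precisely where ordinary lineage markers fail, and become worse guides to lineage. A diverse set of 616 genomes should contain enough switches for that to show.

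I also expect hundreds of genes to predict lineage almost equally well. They will share importance, making the exact membership of that list less stable, without favouring the capsule region.

So I expect two largely different lists of about 40 genes each, with limited overlap. The serotype list should be strongly enriched around the capsule locus, with dexB, aliA and nearby genes such as pbp2x and pbp1a being good candidates if they are in the set, alongside some lineage markers. The lineage list should be scattered around the chromosome, with few capsule neighbours. Out-of-bag error should be low for lineage and higher for serotype, particularly rare types. I'd read the flanking signal as linkage to the capsule locus, without inferring that those genes determine serotype.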